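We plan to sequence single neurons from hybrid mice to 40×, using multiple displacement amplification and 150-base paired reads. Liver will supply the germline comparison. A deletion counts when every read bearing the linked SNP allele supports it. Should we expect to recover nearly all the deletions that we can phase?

Your definition describes an ideal positive, and anything real that falls short will vanish unreported. Protein searches suffer this way when they allow only two uncut enzyme sites per peptide: after a hurried digestion, many real peptides have more and are never scored.

Your imperfect positives are deletions with a read that mismapping or mis-clipping has disguised as reference. Perfect linkage loses about 30% in comparable single-cell data. I suspect that you will undercount too, although the size may differ in your mice.

Measure recovery of known, phaseable germline heterozygous deletions with zero and then one such read allowed. If recovery rises, allow one, while still forbidding deletion reads on the other haplotype. Then fit how each cell's candidate rate decays with read support, and set its minimum support to keep estimated false calls under 10%.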